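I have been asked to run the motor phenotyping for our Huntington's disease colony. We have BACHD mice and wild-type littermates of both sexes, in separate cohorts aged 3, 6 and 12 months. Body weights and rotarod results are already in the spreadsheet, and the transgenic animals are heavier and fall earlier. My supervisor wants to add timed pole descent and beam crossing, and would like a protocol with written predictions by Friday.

My first instinct is to predict slower mutants, but a stopwatch also rewards a mouse that slides. Despite their rotarod deficits, BACHD mice can finish both tasks sooner than wild-types from 2 to 12 months, while slipping more. Poor braking or urgency to leave a height might contribute, though neither explanation has been tested.

I will therefore predict shorter times with more errors. That prediction belongs to this model, these ages and these tasks. Young N171-82Q mice can also descend quickly, whereas older males and 6-month-old zQ175 heterozygotes tend to be slow. These patterns rest on one laboratory's work, and findings elsewhere are mixed, so I will pilot our apparatus and use two-sided tests.

My protocol has five steps.

1. I will place each mouse head-up on a rough rod, 15 mm wide and 80 cm long. I will train on one day and test on the next, using five trials at least 30 minutes apart.
2. From video, I will score starting latency, turning time and total time separately, and count slides and falls. Every beam crossing will get both a time and a slip count.
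3. I will average each animal's four shortest pole trials. Since that could favor slides, I will also analyze controlled descents alone and report exclusions by genotype.
4. I will repeat the comparison using only mutants within two standard deviations of mean wild-type weight, although obesity alone is unlikely to explain fast descent.
5. I will compare times with rotarod performance, slips, climbing frequency and grip strength divided by body weight. Raw grip strength can flatter a heavy mouse.

The error counts matter most. If the mutants arrive first but slide and slip more, I will report impaired control. With times alone, I might have called them better coordinated.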